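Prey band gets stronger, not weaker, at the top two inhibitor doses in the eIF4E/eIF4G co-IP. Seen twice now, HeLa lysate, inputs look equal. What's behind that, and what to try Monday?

My best bet is that the inhibitor is coming out of solution at the top doses and carrying eIF4G onto the beads. Equal inputs wouldn't reveal that. The other candidates are more eIF4E being captured, or extra DMSO if the vehicle wasn't matched. Real stabilisation is possible, but I'd believe it last.

On Monday, I'll run vehicle, a middle dose and the top two doses at equal DMSO, each with both the IP antibody and control IgG. I'll split each treated lysate, spin half at 16,000 g or more for 15 minutes before adding beads, and blot the pellets too. Before that, I can reprobe the existing membranes for eIF4E.

If eIF4G rises with IgG, or the increase disappears after spinning, it's aggregation or sticking. Then I'll stay below those doses, include 0.1 to 0.5 percent NP-40 and move the beads to a fresh tube for the last wash. If eIF4E rises in step, it's capture, and I should compare prey to bait ratios.

If the increase survives those checks, I'll try RNase A to test for RNA bridging and cross-check on m7GTP beads, blotting for eIF4E, eIF4G and 4E-BP1. Real disruption should lower eIF4G while eIF4E holds steady, and lysate from cells given 250 nM Torin 1 for two hours makes a good positive control.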